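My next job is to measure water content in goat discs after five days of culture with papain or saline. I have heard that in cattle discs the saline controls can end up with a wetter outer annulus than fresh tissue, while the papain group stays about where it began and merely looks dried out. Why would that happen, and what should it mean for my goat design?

Stripping away muscle and ligament may let the annulus swell, though injection, loading and time could also contribute. Why papain-treated tissue stays near fresh values is unknown. A real water loss might offset swelling, so I cannot call it unaffected. The pattern comes from cattle, and even there labs disagree, so I need to check whether my goat controls swell. I will sample one uncultured disc per goat on day 0, compare each region with both fresh and saline tissue, and claim dehydration relative to fresh tissue only below that starting value.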